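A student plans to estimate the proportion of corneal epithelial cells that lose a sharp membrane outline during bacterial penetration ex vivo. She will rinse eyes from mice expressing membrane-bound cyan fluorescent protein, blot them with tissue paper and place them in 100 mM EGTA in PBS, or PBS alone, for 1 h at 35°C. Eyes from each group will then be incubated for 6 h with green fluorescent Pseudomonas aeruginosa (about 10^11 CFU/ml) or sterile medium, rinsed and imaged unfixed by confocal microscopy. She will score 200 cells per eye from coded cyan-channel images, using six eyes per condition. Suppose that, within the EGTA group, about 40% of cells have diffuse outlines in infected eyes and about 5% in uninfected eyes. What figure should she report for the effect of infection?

Let's start with what the two sets of eyes share. Both are blotted, spend an hour in EGTA and sit ex vivo for another six hours. Chelating calcium loosens junctions, and blotting injures surface cells, so we might worry that the preparation itself blurs outlines. But the uninfected eyes measure exactly that, and they give only 5%. EGTA may well make cells more vulnerable to bacteria, which limits where our figure applies without making it wrong.

Next we should ask whether green bacteria could spoil the cyan image, since the two proteins overlap spectrally and only infected eyes contain GFP. To explain the gap, leakage would have to disguise the borders of about a third of all cells. With violet-blue excitation and a narrow cyan window, it should be modest, and it would mostly look like bright rods or clumps over an intact line. We can confirm that by imaging the bacteria alone at the same settings, but it is unlikely to account for so large a change.

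We might also lose some badly damaged cells in the final rinse, or overlook cells with no outline left. That would tend to understate the damage. If a tenth of the infected cells vanished and all were affected, our 40% would really be 46%, so it would take heavy shedding to alter the picture. We should score matched depths and describe the result as a proportion of the cells remaining.

So we subtract 5% from 40%, and she should report an increase of about 35 percentage points in cells with diffuse outlines after 6 h of infection in blotted, EGTA-treated corneas. She should give both underlying percentages and a confidence interval based on the six eyes per condition. The PBS pair will show separately how much of that effect depends on EGTA.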